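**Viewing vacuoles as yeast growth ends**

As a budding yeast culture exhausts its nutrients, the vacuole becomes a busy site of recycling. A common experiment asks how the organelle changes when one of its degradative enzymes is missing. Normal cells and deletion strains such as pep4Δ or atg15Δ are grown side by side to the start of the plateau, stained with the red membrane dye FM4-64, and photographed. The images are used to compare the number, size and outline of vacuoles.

The most important choice is the chase, the interval between washing out the dye and imaging. FM4-64 marks the plasma membrane, endosomes and vacuole in succession. Half an hour completes this passage in log phase, but early stationary wild type requires about 3 hours. In pep4Δ and atg15Δ cells, passage is frequently unfinished even then. A single shared chase can thus make a delivery delay look like vacuole fragmentation, and each strain must be timed separately.

1. **Set the endpoint.** Select a culture age for imaging and plan backwards. In synthetic glucose medium with casamino acids at 30 °C, use about 32 hours from OD600 0.2, subject to your own growth curve.
2. **Save the medium.** Prepare cell-free supernatant from each culture for the pulse, washes and chase. Fresh medium is avoided because it can suppress uptake of vacuolar membrane proteins into the lumen.
3. **Label the cells.** Expose them to 2 µM dye for 5 minutes, and wash.
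4. **Calibrate the chase.** Hold wild type at 30 °C for about 3 hours. Sample mutants at 3 hours and again at 4 and 5 hours.
5. **Score delivery.** Determine the percentages of cells showing a vacuolar ring and showing peripheral or punctate fluorescence. Compare rings with transmitted light images, and accept the briefest chase that consistently identifies the organelle.
6. **Match the ages.** Offset the pulses so that all samples finish together, since membrane proteins continue to turn over. Run wild type at the longer chase as well.
7. **Account for incomplete labelling.** Report its frequency, and locate the affected vacuoles by transmitted light or a separate marker. Verify that a protein marker stays on the membrane at this stage.

The cause of the delay is unknown, and the evidence is slight and descriptive. Three hours is a practical allowance rather than an established minimum. Neither more time nor more dye is known to label the mutants cleanly.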